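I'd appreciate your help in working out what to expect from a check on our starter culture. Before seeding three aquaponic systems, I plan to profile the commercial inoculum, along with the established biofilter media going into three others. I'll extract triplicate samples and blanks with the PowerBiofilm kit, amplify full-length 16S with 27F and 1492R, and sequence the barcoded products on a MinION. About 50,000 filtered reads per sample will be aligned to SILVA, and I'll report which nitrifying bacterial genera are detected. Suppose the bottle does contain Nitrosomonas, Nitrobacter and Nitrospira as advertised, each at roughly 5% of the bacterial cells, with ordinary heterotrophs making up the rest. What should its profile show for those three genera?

All three genera should be clearly detected in every replicate, each at roughly one to a few percent of reads, and should be absent or nearly absent from the blanks.

At face value, 5% of 50,000 gives 2,500 reads per genus. Expect somewhat fewer, because these nitrifiers usually carry only one or two 16S copies, while many heterotrophs carry several. With one copy per nitrifier and an average of four per heterotroph, each genus would give roughly 1.4%, or 700 reads.

Could the primers miss them? That would take severe mismatches, especially near the 3′ ends, but 27F and 1492R target conserved sites and amplify all three genera. Modest amplification bias may shift their proportions, yet even a further tenfold loss would leave around 70 reads each. The kit's bead beating readily lyses these Gram-negative cells, and full-length reads are sufficient to assign them to genus against SILVA.

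You can expect to report Nitrosomonas, Nitrobacter and Nitrospira as present, giving their abundances as shares of 16S reads.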